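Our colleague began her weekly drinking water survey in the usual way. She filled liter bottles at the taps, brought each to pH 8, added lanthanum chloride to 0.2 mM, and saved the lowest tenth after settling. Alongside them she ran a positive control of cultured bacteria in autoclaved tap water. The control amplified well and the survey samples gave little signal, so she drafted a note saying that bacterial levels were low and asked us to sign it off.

The note should wait. Her control shows only that capture works after autoclaving, and the fresh samples may never have been concentrated. Setting pH 8 offers no protection against this. She should resample and dissolve 1.68 g of sodium bicarbonate per liter (20 mM) before the lanthanum, which usually improves capture greatly, by an amount that varies with species. Since local water may behave differently, her control should be the target spiked into non-autoclaved water, with both layers assayed. Finding only about 10% of it in the lowest tenth would mean no enrichment.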